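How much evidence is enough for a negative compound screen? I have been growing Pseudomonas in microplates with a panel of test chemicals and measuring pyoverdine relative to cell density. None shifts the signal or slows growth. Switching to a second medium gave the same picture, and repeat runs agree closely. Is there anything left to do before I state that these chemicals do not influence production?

A quick "no effect" would treat a result from one vessel as a property of the chemicals. Wells can limit oxygen and depress control production, whichever medium you use. A compound that seems inert there may cut pyoverdine substantially in a flask.

Repeat the test in Erlenmeyers at one-tenth capacity and roughly 180 rpm. Include every compound if feasible, at the highest screened concentration compatible with normal growth. Run plates simultaneously with identical inoculum, medium, solvent and temperature, allowing separate solvent controls and at least three biological replicates per format.

At equivalent growth phases, measure supernatant A405, subtract the appropriate blanks, including compound-only ones, and divide by density. Calculate treated/control ratios and confidence intervals within each format. Also check whether plate controls produce less.

Report no substantial effect under those conditions if both intervals exclude a meaningful change. Where formats differ, present both and obtain dose responses in the responsive one. The evidence behind this advice is slim, and oxygen is only a plausible cause, which you can probe by varying flask fill.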